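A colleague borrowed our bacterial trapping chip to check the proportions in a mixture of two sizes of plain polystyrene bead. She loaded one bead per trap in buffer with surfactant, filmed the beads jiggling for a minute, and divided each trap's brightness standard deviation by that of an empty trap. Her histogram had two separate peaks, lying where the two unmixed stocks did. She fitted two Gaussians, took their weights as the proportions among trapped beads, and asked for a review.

Her analysis is appropriate. The concern with this chip arises when it holds flagellated bacteria, which can alternate between vigorous motion and prolonged slow spells, possibly because walls interfere with their flagella. A score covering the entire video can then mistake a temporarily quiet swimmer for a consistently slow one, and short windows are needed to tell them apart.

Plain polystyrene beads have no propulsion to turn on or off. Their motion is thermal, and their size remains fixed throughout the video. The peaks therefore reflect a lasting property of each bead, as their agreement with the unmixed stocks supports. Classifying temporary states would add nothing.

She should keep one score per bead, check that the fitted curves follow the histogram, and assign each component to the stock it matches. The weights are then the number fractions she wants. She can obtain confidence intervals by resampling beads and refitting, resampling independent loadings too if she has them. Her wording, which refers to trapped beads, should stay because the two sizes may load unequally.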